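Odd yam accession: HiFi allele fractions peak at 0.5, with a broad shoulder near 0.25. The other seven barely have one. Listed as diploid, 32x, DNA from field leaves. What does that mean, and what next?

My best bet is that it's really a tetraploid, since ploidy varies within several yam species and records are often wrong. Variants on two of four copies sit at 0.5 and those on one sit at 0.25, and at 32x they blur into a shoulder. A dominant 0.5 peak would fit two similar pairs of chromosome sets. Next likeliest is mixed DNA, since neighbouring vines intertwine, followed by duplications collapsing onto the reference. A triploid would peak near 0.33 and 0.67.

I'd work through it in this order:

1. Replot using biallelic SNPs in single-copy genes, with MAPQ of at least 30 and depth around 25 to 45. Use pileup counts, because diploid callers discard unbalanced sites. If the shoulder vanishes, and its sites had excess depth, mask them as paralogs and carry on as diploid.

2. Plot fractions and depth along each chromosome beside a normal accession. A genome-wide shoulder means polyploidy or mixture. One confined to a few chromosomes with shifted depth suggests aneuploidy or large duplications.

3. Check whether the minor alleles match another of your seven, which would suggest mixing in the field or lab. Extra fractions near 0.1 or two chloroplast haplotypes at substantial frequency also favour mixture. An even mix of two diploids can mimic a tetraploid, so reads alone may not settle it.

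4. Trace one stem back to its tuber, tag it and collect young leaves for flow cytometry. Run a known diploid of the same species separately and chopped together with it, adding PVP to limit interference from phenolics. Twice the DNA content supports tetraploidy. Root tip chromosome counts are the fallback.

If it's tetraploid, recall with ploidy set to four in GATK or freebayes, and top up to 60x or more if you need dosage. If it's diploid and the shoulder was genome-wide, resequence from that single stem, so freeze spare leaves when you sample. Meanwhile, leave it out of analyses that assume diploidy.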